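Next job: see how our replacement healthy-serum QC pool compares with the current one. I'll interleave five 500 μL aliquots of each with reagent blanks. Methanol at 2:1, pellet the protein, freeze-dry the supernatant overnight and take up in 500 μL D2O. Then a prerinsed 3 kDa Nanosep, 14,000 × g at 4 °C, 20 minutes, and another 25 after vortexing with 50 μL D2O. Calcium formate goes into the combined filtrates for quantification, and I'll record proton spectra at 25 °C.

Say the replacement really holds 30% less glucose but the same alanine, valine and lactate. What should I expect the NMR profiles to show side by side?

I should see closely matching profiles, with every glucose signal in the replacement at about 0.70 of its area in the current pool, relative to formate at 8.45 ppm. The alanine doublet at 1.48 ppm, valine doublets at 0.99 and 1.04 ppm, and lactate signals at 1.33 and 4.11 ppm should overlay within replicate scatter.

Under the same acquisition conditions, peak area is proportional to concentration, so the drop will appear across the glucose envelope at 3.2–3.9 ppm and in both anomeric doublets, at 5.23 and 4.64 ppm. I'll integrate the one at 5.23 ppm, since the envelope includes other metabolites and the one at 4.64 ppm lies close to residual water.

Could losses in the filter distort the ratio, given that formate goes in afterwards? These four metabolites are very soluble and all under 200 Da, far below the 3 kDa cutoff, and most of the protein has already gone. That leaves mainly trapped liquid. If roughly 25 μL stays behind after the first spin, that is 5% of the sample, and the 50 μL wash should recover about two-thirds of it. The remaining loss of around 2% applies to both pools and all four compounds alike. Even if it varied twofold between filters, it could neither mimic nor hide a 30% fall in glucose alone.

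I'll run the preparation as written and tabulate replacement-to-current ratios from the five aliquots of each, expecting about 0.7 for glucose and 1.0 for alanine, valine and lactate.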